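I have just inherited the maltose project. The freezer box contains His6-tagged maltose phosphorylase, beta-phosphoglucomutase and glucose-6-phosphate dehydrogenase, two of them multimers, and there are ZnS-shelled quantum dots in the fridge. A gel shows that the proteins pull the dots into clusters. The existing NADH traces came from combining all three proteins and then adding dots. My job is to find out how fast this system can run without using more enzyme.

These traces come from clusters formed by fast, tight binding, so whichever enzymes arrive consecutively probably become neighbors. Premixing gives up that control. I'll start with dots, then add phosphorylase, mutase and dehydrogenase, 10 minutes apart. That should beat the premix, while going backward should do worse. I'll also try supplying a third of the dots before each enzyme, keeping the same spacing, which may help further. Since other labs' experience varies, I'll compare both against premixed and dot-free triplicates, unshaken, with matching enzyme concentrations and final incubation.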